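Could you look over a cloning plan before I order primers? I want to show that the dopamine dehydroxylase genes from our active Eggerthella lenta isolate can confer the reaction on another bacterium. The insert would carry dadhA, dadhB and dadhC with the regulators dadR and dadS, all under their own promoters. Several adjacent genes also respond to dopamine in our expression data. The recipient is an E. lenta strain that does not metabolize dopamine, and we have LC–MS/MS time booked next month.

Most people would start with the structural genes and their regulators, and that is the right choice here. Such an insert fails when it is moved into Gordonibacter, where dadhD–H must be supplied as well. Your recipient is a nonmetabolizing Eggerthella, a background in which the compact insert works, presumably because the cell provides the remaining partners. You can leave the adjacent genes out.

Build the plasmid as drawn, verify its sequence, and transform the recipient alongside an empty-vector control. Grow several confirmed colonies of each anaerobically with dopamine, which serves as both inducer and substrate. Include the donor strain to show that the conditions support the reaction, and include uninoculated medium to measure background.

Use your instrument time to quantify m-tyramine against a standard. Product that appears with the insert and not with the empty vector shows that these genes confer the activity on this strain. Name the recipient when you state that conclusion, since it does not establish that the same genes would suffice in another genus.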